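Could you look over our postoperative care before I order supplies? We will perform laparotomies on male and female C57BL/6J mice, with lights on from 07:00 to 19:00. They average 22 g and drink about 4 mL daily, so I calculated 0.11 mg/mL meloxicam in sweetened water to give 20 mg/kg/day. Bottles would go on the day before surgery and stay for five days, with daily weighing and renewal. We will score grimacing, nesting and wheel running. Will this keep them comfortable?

Your arithmetic is right, but please replace this regimen. It can leave daytime gaps while inflaming the stomach and intestine. Females are particularly at risk of marked weight loss and even peritonitis. Work through these steps with your veterinarian.

1. Compare clearance with drinking habits. Your mice will drink little after 07:00, and meloxicam's half-life is about 2.3 hours. Without intake, the fraction left is 0.5^(hours ÷ 2.3), which gives 16% at 13:00 and 3% at 19:00. Expect late-day levels below the estimated therapeutic range of 390–911 ng/mL. Daily bottle weights cannot show this, and sweetener, fresh bottles and an early start cannot prevent it. A higher dose risks more injury.

2. Choose a drug with evidence of steady levels in drinking water. Carprofen is better supported, although you must confirm that it controls laparotomy pain. Provide separate analgesia for surgery and early recovery.

3. Keep any meloxicam use brief. A single 5 mg/kg subcutaneous injection is reasonably tolerated but gives only about six hours at estimated therapeutic levels. Injecting every 12–24 hours leaves gaps, and frequent injections risk toxicity.

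4. Validate any untested replacement in both sexes. Sample plasma just before 07:00 and 19:00, early and late in the course. Examine several areas of stomach and small intestine histologically, because lesions are patchy and occur even in mice that seem well.

5. Run your pain measures in treated mice without surgery. Meloxicam may itself weaken grip, raise temperature by about a degree and temporarily cut running by up to half, all of which can resemble pain. Normal grimace scores and nests do not establish safety.

The evidence is limited to one strain and one oral dose without surgery, so lower doses and sustained-release products may behave differently. The therapeutic range is borrowed from dogs and cats, and tissue effects may persist, so daytime pain is unproven. Include late-afternoon pain assessments whichever drug you choose.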